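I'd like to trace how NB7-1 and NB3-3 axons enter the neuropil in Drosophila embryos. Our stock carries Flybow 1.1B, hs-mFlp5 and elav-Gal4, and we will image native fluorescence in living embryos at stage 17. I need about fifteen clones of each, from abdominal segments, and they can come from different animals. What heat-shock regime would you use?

The cuticle that keeps antibodies out at stage 17 won't trouble you, as you aren't staining.

The awkward part is that your two progenitors differ in age. Where marking depends on a developmental event, a pulse has to be timed to that event. Given too soon, it yields few marked founders, and given too late, it leaves their older offspring out.

NB7-1 delaminates in the first wave, and NB3-3 is among the late arrivals. An early shock would cost you days of hunting for NB3-3. A late one would omit the axons of several NB7-1 progeny, making its projection look too simple.

The pattern of clones suggests that Flybow switches after a neuroblast leaves the neuroectoderm, often after it has divided once. Since different animals will do, give each lineage its own cohort. Collect for an hour at 25°C, then shock at stages 5–8 (2.5–3.5 hours) for NB7-1, or at stage 11 (6–7 hours) for NB3-3. Try 28 minutes at 37°C, adjusting until clones are separable. Even well-timed clones may lack their first-born neurons, so consult dye-labeled lineages before declaring any route unused.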